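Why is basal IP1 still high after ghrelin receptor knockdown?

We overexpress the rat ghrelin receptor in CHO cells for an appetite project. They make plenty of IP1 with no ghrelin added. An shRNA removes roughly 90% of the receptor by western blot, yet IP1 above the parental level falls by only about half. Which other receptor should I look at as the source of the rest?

Your strong signal without ghrelin is the clue, because it marks a highly constitutive receptor, and you have overexpressed it. A small fraction may nearly saturate the pathway, so the remaining ghrelin receptor could explain everything. With US28, the rule of thumb is that a tenth of the protein gives half the signal, and even undetectable amounts can signal strongly.

That figure may not transfer exactly. Before hunting for another receptor, plot background-subtracted IP1 against protein over a wide knockdown range, and check that a knockout or coupling-defective version returns IP1 to parental levels.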